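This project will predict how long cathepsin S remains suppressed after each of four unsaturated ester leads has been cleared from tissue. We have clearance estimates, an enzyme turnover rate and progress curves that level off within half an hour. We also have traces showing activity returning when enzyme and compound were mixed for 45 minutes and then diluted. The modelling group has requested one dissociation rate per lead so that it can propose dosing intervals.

Dissociation rates will be released only after reversibility has been established. These mild electrophiles can silence an enzyme quickly yet take hours to bond permanently, so the existing traces may describe a temporary complex. After prolonged exposure, activity might return only through new enzyme synthesis.

We will preincubate 100 nM enzyme with 500 nM lead for 1 and 12 hours, provided both remain stable enough. Each duration will have its own vehicle control, because ageing would otherwise count as inactivation, plus reversible and irreversible references. Samples will be diluted 100-fold into substrate at five times Km. Recovery, R, is the final rate divided by the matching control rate.

Leads with substantial, stable R will be modelled by dissociation over the period tested. Where R is negligible at both times, the model will use enzyme turnover. Where R falls towards zero, it will provisionally include slow inactivation as well as turnover, with further time points to estimate the rate.

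Because tight reversible binding can also give low R, we will check for upward curvature and seek a persistent adduct by native mass spectrometry.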